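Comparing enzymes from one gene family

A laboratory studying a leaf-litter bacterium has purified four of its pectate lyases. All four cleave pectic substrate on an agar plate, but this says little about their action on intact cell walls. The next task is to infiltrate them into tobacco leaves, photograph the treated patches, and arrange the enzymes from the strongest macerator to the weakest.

Enzymes from one organism need not share a pH optimum. A single infiltration buffer therefore favors whichever family member it happens to suit, and may hide a powerful macerator entirely.

Begin by measuring polygalacturonate cleavage at 235 nm, with calcium present, in overlapping buffers from pH 3.8 to 10. Dialyze each protein into a phosphate-free buffer at its peak, or as near as stability allows. After spinning and reassaying, adjust all samples to 0.5 mg/mL and the same calcium level.

Save each final dialysate and infiltrate it next to its enzyme, since acid or alkali can itself produce lesions. Should that happen, use weaker buffer or a milder pH. An inactivated sample shows whether damage requires catalysis. Inspect after five hours and daily for up to a week, distinguishing soft tissue from dry necrosis. Retest weak enzymes for activity, and state the pH of every result.

The supporting observations are few and do not separate pH from buffer composition. A parallel series in one buffer shows whether the order changes.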